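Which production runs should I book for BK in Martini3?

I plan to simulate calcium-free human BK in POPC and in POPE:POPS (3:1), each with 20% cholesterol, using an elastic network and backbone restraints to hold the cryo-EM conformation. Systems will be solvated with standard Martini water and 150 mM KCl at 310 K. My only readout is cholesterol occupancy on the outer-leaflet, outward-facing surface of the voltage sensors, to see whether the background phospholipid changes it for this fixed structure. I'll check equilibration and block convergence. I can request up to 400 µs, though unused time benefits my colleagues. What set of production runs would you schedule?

The budget depends mostly on how quickly cholesterol exchanges at the surface you are measuring. Buried pockets and subunit interfaces can hold a sterol for many microseconds, but the outward face of a voltage sensor is open to bulk lipid. In Martini I would expect visits there to last from nanoseconds to around a microsecond. A 10 µs trajectory should therefore see repeated turnover, and each channel gives you four sensors to average.

Slow protein motion would be a reason to spend more if you were asking about gating or state-dependent binding. Your elastic network and backbone restraints deliberately remove it, leaving only side chains and lipids to relax. Longer runs will not reveal another conformation, and a calcium-bound arm would answer a different question.

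The membranes could introduce their own slow process, particularly the one rich in POPE. At 310 K, though, all three phospholipids are above their melting temperatures, and with the same acyl chains and 20% cholesterol I would not expect sluggish domain formation. POPS may gather near basic residues, but lateral diffusion should settle that early. Having it in the outer leaflet is unlike a resting plasma membrane, yet fine for your comparison of backgrounds.

Cholesterol redistribution between leaflets matters more directly, since your readout concerns only one of them and BK has an asymmetric shape. Martini cholesterol flips on accessible timescales, typically microseconds or less, so the outer-leaflet concentration should settle within a short equilibration. Any lingering drift would show up in the checks you already plan.

I would book four independent 10 µs production runs per composition, each with freshly randomised lipids and about 2 µs of equilibration beforehand. Average the sensors within each run and take your uncertainty across runs. I am fairly confident that this will resolve any occupancy difference large enough to interpret at Martini resolution. That makes 80 µs of production, or 96 µs altogether, leaving about 300 µs for your colleagues.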